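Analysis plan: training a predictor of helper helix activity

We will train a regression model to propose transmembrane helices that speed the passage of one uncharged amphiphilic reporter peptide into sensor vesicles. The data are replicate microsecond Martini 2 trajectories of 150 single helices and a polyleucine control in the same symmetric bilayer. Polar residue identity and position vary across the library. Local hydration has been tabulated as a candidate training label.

Polar residue position varies across this library, which makes hydration an unsafe label. A model trained on it would learn to favor intermediate depths and overlook central residues, which ease crossing through tail depletion without wetting the core.

We will relabel all helices that remain transmembrane. The primary label will be the control's mean tail bead count minus the design's, taken within 2.0 nm laterally of the helix and 0.5 nm vertically of the membrane center. The secondary label will be water gained over the control, using limits of 2.5 nm and 2.0 nm, respectively. Both will be plotted against depth with replica errors. No central design will be excluded for low hydration.

These labels are unvalidated, and results elsewhere are mixed. Before training, we will check them against crossing barriers for a subset spanning the depths, including the wettest helix. Any weighting of the labels will be fitted to those barriers. Proposals that change aromatic content or polar patch compactness will receive their own free-energy calculations, since both counts miss direct attraction to the peptide.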